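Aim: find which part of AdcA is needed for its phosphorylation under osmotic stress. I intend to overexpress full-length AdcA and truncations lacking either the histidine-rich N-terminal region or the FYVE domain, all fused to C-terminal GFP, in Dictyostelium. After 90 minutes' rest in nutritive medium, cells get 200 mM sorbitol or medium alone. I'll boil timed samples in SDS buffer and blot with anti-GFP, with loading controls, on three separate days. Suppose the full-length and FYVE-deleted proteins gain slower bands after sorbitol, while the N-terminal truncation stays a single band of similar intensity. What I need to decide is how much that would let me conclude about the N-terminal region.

Let's begin with what the blot measures. Anti-GFP reports how much fusion protein there is and how far it migrates, so we see phosphate only through its effect on mobility. Slower bands appearing soon after sorbitol, and absent with medium alone, fit stress-induced phosphorylation well. Given that AdcA is phosphorylated under this stress, that is the natural assignment, and collapsing them with phosphatase would confirm it.

Could GFP or overexpression obstruct or saturate the kinase? If that were serious, our full-length fusion would fail to shift too. Instead it shifts, as does the FYVE deletion, with the same tag. The N-terminal truncation is present at similar intensity, so neither a large excess of substrate nor a faint signal explains its single band. Saturation would also tend to leave some shifted protein. We can set that worry aside.

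Now suppose the N-terminal region were irrelevant to phosphorylation. We would expect the truncation to gain slower bands like the others, unless the deletion also removed the mobility effect of phosphates elsewhere. That is possible, since shifts depend on sequence context, but they mostly arise from local changes in SDS binding, and a shorter protein should resolve at least as well. Loss of the modification is the simpler explanation, although phosphates that never caused a shift could remain.

So we can conclude that the histidine-rich N-terminal region is needed for the stress-induced phosphorylation seen as a band shift, while the FYVE domain is dispensable. The region is the leading candidate to carry the sites, but it could instead provide kinase docking, oligomerisation or proper folding. We cannot yet call it sufficient, or call the truncation free of all phosphate. Testing the region alone fused to GFP, then mutating its candidate residues, would take us that further step.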